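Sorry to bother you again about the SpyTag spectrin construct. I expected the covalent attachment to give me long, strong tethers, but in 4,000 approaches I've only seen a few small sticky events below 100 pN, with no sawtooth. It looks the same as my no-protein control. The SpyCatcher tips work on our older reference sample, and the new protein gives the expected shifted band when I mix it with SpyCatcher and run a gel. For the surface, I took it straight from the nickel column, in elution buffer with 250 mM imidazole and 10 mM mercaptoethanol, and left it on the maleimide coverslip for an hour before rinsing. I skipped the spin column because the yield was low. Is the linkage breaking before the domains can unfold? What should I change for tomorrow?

Your protein almost certainly never attached. At 10 mM, mercaptoethanol vastly outnumbers its cysteines and caps the maleimides. A linkage breaking early is unlikely, since spectrin unfolds at only about 25 to 35 pN.

Tomorrow, desalt into PBS with 1 mM EDTA, pH 7.2. A small spin column loses little, and you can concentrate first. If the protein needs reducing, give it 1 mM TCEP for 30 minutes before desalting, since TCEP also consumes maleimide. Immediately put 20 to 50 µL, at roughly 10 µM, on a fresh maleimide coverslip for an hour in a humid box, then rinse.

Run your reference alongside, and use a soft lever so those small peaks show. If it's still blank, check the coverslip batch with a fluorescent thiol and your protein's cysteine with a maleimide dye.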